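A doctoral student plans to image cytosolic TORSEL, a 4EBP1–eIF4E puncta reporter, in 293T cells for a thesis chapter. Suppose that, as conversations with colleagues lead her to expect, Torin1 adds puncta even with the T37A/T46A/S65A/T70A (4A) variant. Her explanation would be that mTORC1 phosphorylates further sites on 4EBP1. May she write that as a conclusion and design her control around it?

She may call it likely, but cannot conclude it. Torin1 does increase 4A puncta in 293T cells, and one or more remaining serines or threonines keep that mutant from being fully on. That their phosphorylation is responsible is unproven, since the drug might instead alter eIF4E availability.

Her control needs no settled mechanism, because replacing all of 4EBP1's serines and threonines with alanine produces constitutive puncta. As laboratories report different outcomes for 4A, she should image both mutants beside wild type, with and without Torin1, and adopt the complete replacement as her always-on control.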